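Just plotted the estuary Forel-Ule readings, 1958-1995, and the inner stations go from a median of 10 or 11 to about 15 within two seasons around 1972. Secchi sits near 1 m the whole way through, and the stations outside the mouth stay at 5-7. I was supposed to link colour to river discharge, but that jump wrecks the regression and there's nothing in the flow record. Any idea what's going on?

My best bet is that the early crews carried only the Forel half of the scale (classes 1 to 11) and added the Ule half (12 to 21) around 1972. Brown water would have been logged as 11 or less until then. That fits your early medians, the steady Secchi depth and the unaffected outer stations.

Plot class counts by year for the inner stations. Almost nothing above 11 before the jump, especially with a pile-up at 11 or extra blanks, suggests a cap even if no kit change is documented. If so, fit discharge only from when Ule classes appear consistently. Drop the earlier period whole, since a before/after term can't recover capped values, and report how the result changes.

If high classes were common earlier, consider a switch between reading over the submerged disc and against open water, a replacement or deteriorated comparator, or a new observer. Real browning from effluent or peat drainage is also possible, because a Secchi depth controlled by sediment can hide changes in dissolved colour.

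Plot each station by date and observer, and check the 1971 to 1973 field sheets. A step that follows a crew or kit suggests method, while a shift that grows towards low salinity or an outfall suggests real colour, once a cap is ruled out. For uncapped data, refit with a before/after term, omitting the transition. If the discharge slopes differ, analyse the periods separately.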